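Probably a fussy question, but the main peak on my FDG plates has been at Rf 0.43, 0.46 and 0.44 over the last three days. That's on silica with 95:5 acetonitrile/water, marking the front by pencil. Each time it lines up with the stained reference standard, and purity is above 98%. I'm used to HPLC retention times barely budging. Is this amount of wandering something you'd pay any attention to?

No, 0.43 to 0.46 is good reproducibility for TLC and right where FDG should run in that system. Over an 8 cm run, the whole spread is under 2.5 mm, which pencil marking, plate moisture and tank saturation easily explain. Agreement with the standard on the same plate is what counts, and you have that along with good purity, so carry on as you are.

I'd only look into it if:

1. The peak stops matching the standard within your SOP's tolerance.
2. Both drift steadily in one direction, in which case make fresh eluent, since Rf is sensitive to its water content.
3. A shoulder, new peak or tailing appears.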